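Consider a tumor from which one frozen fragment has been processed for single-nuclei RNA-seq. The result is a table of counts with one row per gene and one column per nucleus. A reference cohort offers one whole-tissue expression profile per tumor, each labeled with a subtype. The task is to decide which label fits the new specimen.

Cell types need not contribute to recovered nuclei as they contribute to tissue RNA. Write bulk expression as B = (1 − a)T + aN, with neoplastic profile T, normal profile N and normal RNA share a. Pooled nuclei give P = (1 − b)T + bN, where b depends on the fragment and nuclear recovery. Ignoring platform effects, P − B = (b − a)(N − T), an uncontrolled shift that can cross subtype boundaries. Provided T carries the subtype, classify T instead. Identify neoplastic nuclei through markers and inferred copy number, sum only their raw counts, and normalize to the reference. Evidence across labs is mixed, so test T and P against matched bulk samples.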